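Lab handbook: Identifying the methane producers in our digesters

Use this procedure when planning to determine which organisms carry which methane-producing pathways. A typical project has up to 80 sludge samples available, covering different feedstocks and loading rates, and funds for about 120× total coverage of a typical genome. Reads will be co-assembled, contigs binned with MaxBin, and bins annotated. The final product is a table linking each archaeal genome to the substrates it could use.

1. Settle the sample count before ordering libraries. A misplaced contig can credit a pathway to the wrong organism. Using all 80 samples leaves 1.5× each, and in simulated communities MaxBin, like CONCOCT and MetaBAT, loses accuracy as a fixed budget is thinned this way.

2. Draft a design of 10–20 samples at 6–12×. Choose contrasting feedstocks and loads, because coverage distinguishes organisms whose abundances move differently.

3. Test the draft, since laboratories disagree in their results. Simulate realistically varying sludge communities at 120× over 5, 10, 20, 40 and 80 samples, with several seeds. Compare MaxBin with MetaGen on precision, recall and adjusted Rand index. If extra coverage dimensions are themselves what troubles MaxBin, buying more depth for all 80 would not fully rescue it.

4. Co-assemble, but map every sample separately. Pooled coverage discards the differences between samples.

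5. When many shallow samples are essential, use MetaGen's multinomial mixture, which benefits from the finer division. Tabulate x_ij, the raw reads on contig i from sample j. Seed K bins by hierarchical clustering, with cosine distance, of the 10–30% of contigs with the most reads, whose profiles are least noisy.

6. Calculate memberships q_ik ∝ π_k ∏_j a_kj^x_ij. Update bin weights π_k ∝ Σ_i q_ik and sample proportions a_kj ∝ Σ_i q_ik x_ij, normalizing each. These estimates depend on one another, so iterate to convergence, then give each contig its likeliest bin.

7. Select K by minimizing BIC = −2 log L + K(P+1) log N, for likelihood L, P samples and N contigs. The penalty discourages needless bins.

8. Inspect bins before assigning pathways. The mixture resolves strains incompletely and can merge species that vary in proportion.

9. Unless the simulation or a need for dense sampling argues otherwise, order 15 contrasting samples at 8× and build the table from their MaxBin bins.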